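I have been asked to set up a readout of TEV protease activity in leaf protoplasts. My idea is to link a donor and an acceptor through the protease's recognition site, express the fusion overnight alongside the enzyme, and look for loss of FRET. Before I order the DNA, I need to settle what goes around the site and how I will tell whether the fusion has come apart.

I cannot assume that overnight means fully cut. In cultured human cells, Cerulean–Venus reporters with a canonical site just before the acceptor are only partly cleaved, and methionine at P1′ nearly abolishes cleavage. Glycine followed directly by FLAG gives nearly complete cutting there with much less protease plasmid. For plant cells that is my starting point, and I assume neither success nor failure. I will order the glycine–FLAG version and compare no, low and high protease, looking for FRET near zero. If much remains at the high dose, I will try changing the flanking residues.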